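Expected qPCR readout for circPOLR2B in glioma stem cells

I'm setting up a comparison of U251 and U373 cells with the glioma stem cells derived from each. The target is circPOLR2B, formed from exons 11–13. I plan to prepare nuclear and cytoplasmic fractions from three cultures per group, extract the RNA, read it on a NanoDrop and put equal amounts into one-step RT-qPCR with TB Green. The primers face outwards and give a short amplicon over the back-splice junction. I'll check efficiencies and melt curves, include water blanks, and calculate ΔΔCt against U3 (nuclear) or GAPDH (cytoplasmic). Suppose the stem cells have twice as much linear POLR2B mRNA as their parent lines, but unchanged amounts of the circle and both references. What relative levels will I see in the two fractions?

With the circle and both references unchanged, you would expect a relative level of about 1 in each fraction.

The extra linear POLR2B mRNA could alter that if your assay amplified it, since it also contains exons 11–13. On a normal linear transcript, however, outward-facing primers extend away from each other and cannot give exponential amplification. They converge only when the end of exon 13 is joined to the start of exon 11. Reverse transcriptase can occasionally create such a junction by template switching, but those rare products would have to rival the real circle in abundance to matter. Your melt curves and efficiency checks cover the more ordinary problems of mispriming and unequal amplification. Doubling one mRNA also has a negligible effect on total RNA input.

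The straightforward expectation holds. For both U251 and U373, stem cells compared with their parent line should give a ΔΔCt near 0 and a relative circPOLR2B level near 1, in the nucleus against U3 and in the cytoplasm against GAPDH.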